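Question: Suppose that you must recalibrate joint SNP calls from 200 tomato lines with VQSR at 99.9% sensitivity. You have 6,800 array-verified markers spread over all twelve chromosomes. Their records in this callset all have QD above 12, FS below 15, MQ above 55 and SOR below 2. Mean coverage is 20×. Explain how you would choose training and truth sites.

Model answer: Sites validated by one technology are being used to calibrate another. That can mislead when the second measures some of them poorly: VQSR learns from those records and lowers its cutoff to retain them, probably admitting false SNPs as well.

This requires poorly called markers, however, and the stated annotations come from the very callset being recalibrated. All lie well clear of the failure limits of QD < 2, FS > 60, MQ < 40 and SOR > 3, so cleaning would remove nothing. I would use all 6,800 as both training and truth, set a prior of about 13, and recalibrate the raw calls at 99.9%.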